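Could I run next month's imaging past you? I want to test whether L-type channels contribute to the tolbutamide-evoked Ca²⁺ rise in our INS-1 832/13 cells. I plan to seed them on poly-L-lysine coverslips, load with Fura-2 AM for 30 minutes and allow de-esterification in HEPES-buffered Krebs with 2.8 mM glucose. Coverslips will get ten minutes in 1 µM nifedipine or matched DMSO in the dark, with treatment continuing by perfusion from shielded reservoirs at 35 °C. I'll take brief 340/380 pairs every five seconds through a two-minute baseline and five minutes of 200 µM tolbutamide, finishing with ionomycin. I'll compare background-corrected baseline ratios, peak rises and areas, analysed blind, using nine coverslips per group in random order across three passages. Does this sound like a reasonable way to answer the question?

Picture a cell arriving on the microscope stage. It has been sitting in 2.8 mM glucose, so many of its ATP-sensitive potassium channels should be open and its calcium low. That is the starting state we want, because tolbutamide then has channels to close. A wait of roughly an hour in low glucose is unlikely to exhaust it, and 200 µM tolbutamide should depolarise it enough to recruit voltage-gated calcium channels. The DMSO group will show whether that happens.

Now we follow the nifedipine, which absorbs near-ultraviolet light and loses activity when it does. Our excitation wavelengths can destroy it, so continuous illumination of a static bath could relieve the block and make L-type channels look unimportant. Here, though, the drug equilibrates in darkness, only a small field receives brief flashes, and fresh drug keeps arriving from shielded reservoirs. Being lipophilic, it can re-enter the membrane between exposures. Some local loss is possible, but it is unlikely to erase the inhibition.

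Does the block hold when the cell depolarises? Nifedipine favours inactivated channels, so it should, if anything, strengthen. One micromolar should give substantial, reasonably selective inhibition, and we do not need complete block to show a contribution. Fluorescence from the drug or a shift in resting calcium could move the starting ratio, but we are correcting background and comparing baselines. Fura-2 can leak from warm cells, although seven minutes is short, ratios tolerate modest loss, and both groups wait equally long. Ionomycin comes last, so it cannot disturb the response we are measuring.

I would go ahead as planned, and I am fairly confident that the risk of a misleading answer is low. The cells should still be responsive and the blocker still active when tolbutamide arrives. A smaller peak and area with nifedipine would support an L-type contribution to the rise, including any release from internal stores that this calcium entry triggers.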